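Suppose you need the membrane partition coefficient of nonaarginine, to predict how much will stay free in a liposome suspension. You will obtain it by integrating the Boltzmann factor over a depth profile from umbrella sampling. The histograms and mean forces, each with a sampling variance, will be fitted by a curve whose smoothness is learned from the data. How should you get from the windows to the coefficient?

Should the sampling variances set the noise in a Gaussian process fit?

No. Learning the kernel that way collapses its length scale and makes the profile error about six times larger.

Why does that matter for partitioning?

The coefficient depends exponentially on free energy, so errors in the well are magnified.

What should you do instead?

Give histograms and forces one unknown noise level each. Sample both with the length scale and amplitude, using the leave-one-out score plus log priors. Integrate profiles drawn from that fit, and report the resulting coefficients' spread as probably too narrow.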